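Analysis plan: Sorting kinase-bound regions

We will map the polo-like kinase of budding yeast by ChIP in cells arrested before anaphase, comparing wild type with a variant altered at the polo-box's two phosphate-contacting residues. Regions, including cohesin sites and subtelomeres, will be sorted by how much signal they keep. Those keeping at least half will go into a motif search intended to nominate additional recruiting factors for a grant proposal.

The one-half cutoff sits at the bottom of the range this variant retains at cohesin. Cdc5-H641A/K643M keeps around 50–70% there, although recruitment depends almost wholly on the polo-box binding Scc1. The proposed rule would therefore fill the motif search with docking-dependent sites.

We will instead classify regions using W517F/V518A/L530A, which loses nearly all cohesin-site signal. Because it does not support growth, it will be assayed after repression of a wild-type copy. Western blots must show comparable soluble protein before samples enter the analysis.

For each region, we will calculate retention as (mutant − untagged)/(wild type − untagged), using input-normalized signals. The two-residue variant will be reported as a partial loss of function.

Cohesin-site assignments will be checked with wild-type kinase in Scc1-S183A/S194A/S195A/S219A/S220A cells, alongside Scc1 ChIP to verify that cohesin remains bound. Subtelomeres will be analyzed separately, as their signal persists in the triple mutant.

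Only regions that remain enriched in both the triple mutant and the Scc1 mutant will advance to the motif search.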